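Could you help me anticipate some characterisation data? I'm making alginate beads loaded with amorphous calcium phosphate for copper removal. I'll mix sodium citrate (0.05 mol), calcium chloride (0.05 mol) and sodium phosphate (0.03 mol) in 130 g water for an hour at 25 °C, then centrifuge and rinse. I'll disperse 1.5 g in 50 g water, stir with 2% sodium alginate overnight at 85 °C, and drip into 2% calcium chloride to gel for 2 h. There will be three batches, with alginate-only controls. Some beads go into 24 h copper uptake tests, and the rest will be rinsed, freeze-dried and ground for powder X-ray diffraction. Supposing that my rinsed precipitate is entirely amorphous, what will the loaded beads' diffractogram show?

Powder diffraction responds to repeating atomic order. If the mineral stayed amorphous, the beads would give only a broad calcium phosphate hump near 30° 2θ with Cu Kα radiation, superimposed on diffuse alginate scattering. An amorphous starting precipitate guarantees that pattern only if it survives bead preparation.

The main risk is the overnight stir at 85 °C. Amorphous calcium phosphate is metastable in water and converts to apatite by dissolution and reprecipitation, often within hours at room temperature and much faster when hot. Citrate delays this, and alginate may also slow crystal growth, but rinsing removes the free citrate reservoir. The remaining adsorbed citrate and polymer would have to suppress conversion for many hours at a temperature commonly used to make apatite. They are much more likely just to keep the crystals small. The two hours of gelation add little by comparison.

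Other components could confuse the pattern. Residual sodium chloride has a line near 31.7°, almost on the strongest apatite reflection, but it is sharp, has a partner near 45.5°, and should largely rinse away. Alginate adds background, although it is unlikely to hide the mineral at this substantial loading. The alginate-only beads will show that background.

The loaded beads will therefore most likely show poorly crystalline, probably calcium-deficient hydroxyapatite, with a peak near 26°, a broad merged group around 32–34°, and weaker features near 40°, 47°, 49.5° and 53°. Some amorphous material may remain, but copper uptake would largely describe an apatite–alginate composite. To retain the amorphous phase, the alginate should be dissolved hot on its own and cooled, with the precipitate mixed in briefly just before gelation. Diffraction should then be checked on fresh beads and after a 24 h soak, since conversion could also occur during the uptake test.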